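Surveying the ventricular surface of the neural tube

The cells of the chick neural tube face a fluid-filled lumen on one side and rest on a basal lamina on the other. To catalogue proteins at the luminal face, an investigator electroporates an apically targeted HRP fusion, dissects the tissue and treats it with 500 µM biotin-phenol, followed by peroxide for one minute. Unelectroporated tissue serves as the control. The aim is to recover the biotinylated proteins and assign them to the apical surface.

That assignment holds only if the biotin stays apical. At this dose, distant matrix can become the brightest structure, probably because radicals exhaust local targets and travel on to its reactive residues. Unelectroporated tissue cannot reveal the error, since remote labelling also depends on HRP.

The essential adjustment is to make fewer radicals. Prepare samples at 500, 50, 40, 20 and 10 µM substrate, each incubated for 30 minutes and reacted with 1 mM peroxide for one minute. Cover the full range, because a tenfold dilution may be too little. Shortening the reaction to 15 seconds is an alternative.

Co-stain the fusion and biotin, image from lumen to basal lamina, and calculate for each cell:

R = (apical intensity − background) / (matrix intensity − background).

Adopt conditions that give high R, overlapping bait and biotin peaks, and reproducible signal. Repeat the series whenever the targeted compartment or the dissection changes.

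The suggested doses derive from limited imaging in one fly tissue, without confirmation by mass spectrometry. Verify the chosen conditions under the microscope before collecting material for proteomics.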